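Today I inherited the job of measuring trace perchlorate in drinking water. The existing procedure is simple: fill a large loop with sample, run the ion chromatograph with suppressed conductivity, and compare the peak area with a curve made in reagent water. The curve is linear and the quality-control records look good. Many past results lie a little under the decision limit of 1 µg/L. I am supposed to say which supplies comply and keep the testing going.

A trace of perchlorate can give a smaller measured peak in drinking water than it does in pure water. Chloride, sulfate, nitrate and carbonate come off as one large peak, and perchlorate is hard to integrate on its tail. Near our limit I could be missing 30–50%, with greater losses for bigger loops and lower concentrations. Our clean controls would never show it. Not every lab finds this, so I need to see whether we do.

I will begin by measuring the major anions and obtaining a similar water without perchlorate. I will spike it at the limit and at five times the limit, and inject both at several volumes, including our current one. Each response divided by that of its reagent-water equivalent is a recovery. I want a volume that returns 85–115% at the limit while still giving a quantifiable peak. A good high spike is not enough, and standard additions could also understate the loss.

Where recovery stays poor, I can dilute samples that have perchlorate to spare. The others need barium/silver/hydrogen cartridges to take out sulfate, chloride and carbonate. I must add calcium chloride when calcium is low or unknown, rinse the cartridges with 15 mL of water, load at 2 mL/min or slower, and throw away the first 6 mL. I will require resolution of at least 1.3 and treat blanks and low spikes identically. Even then I might lose around 15% at 1 µg/L, so reporting below about 1.5 µg/L takes its own validation. I would not trust this cleanup for wastewater.

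For the old results, my estimate is the reading divided by recovery at a comparable composition, volume and level. If recovery is 60%, anything above 0.6 µg/L is a probable exceedance. I will flag those supplies and settle them by matrix-matched calibration or mass spectrometry.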